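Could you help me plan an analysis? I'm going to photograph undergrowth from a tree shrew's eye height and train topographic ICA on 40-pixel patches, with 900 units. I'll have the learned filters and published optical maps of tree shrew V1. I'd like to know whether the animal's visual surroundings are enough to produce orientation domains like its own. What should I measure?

Start by finding out whether your domains exist in visual space. Standard topographic ICA makes convincing domains on its grid, yet orientations are scrambled once units are placed where they look in the image. That is known from one natural image database, so expect it with your undergrowth, but check.

Fit Gabors and retain those with normalized mean absolute error of 12.5% or less. Draw a dot at each receptive-field center, with a cyclic color for orientation modulo 180° and no smoothing. Put the grid next to it, colored once by orientation and once by center position.

Next, score how alike neighboring dots are, against many shuffles of their orientations. Do likewise for artificial domains with your unit density and shrew-like size and scatter. If even those don't clearly exceed their shuffles, make no call.

Whether real V1 stays orderly when drawn this way is unsettled, so scrambling wouldn't by itself refute your model. It would limit your claim. With clustering far below a detectable artificial map's, report grid domains only. With similar clustering, go on to compare spacing and pinwheels with the optical maps.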